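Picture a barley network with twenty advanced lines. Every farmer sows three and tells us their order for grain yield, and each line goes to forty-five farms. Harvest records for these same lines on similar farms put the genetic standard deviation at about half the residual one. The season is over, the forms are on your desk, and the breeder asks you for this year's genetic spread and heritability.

A hasty answer would get the units wrong, by reading Plackett-Luce scores as though they were residual standard deviations. Here you would need to multiply them by roughly 0.85 to 0.90. We will fit a Thurstonian model with normal errors of variance one, which gives those units directly.

Should we also fear losing the tails? That happens when genetic spread is about twice the noise or more and replicates are scarce. The outstanding and hopeless lines then hardly ever change places with others, their weights collapse, and we underestimate the spread. But our ratio is one half, and forty-five farms comfortably exceed the thirty or so needed. We carry on normally.

Take the covariances of the fitted means and calculate quasi-variances, one per line, which add in pairs to approximate the variances of differences. Use their reciprocals as weights in REML, with lines random. The square root of the line variance is our spread. Heritability is one minus the ratio of the average prediction error variance of line differences to twice that line variance.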